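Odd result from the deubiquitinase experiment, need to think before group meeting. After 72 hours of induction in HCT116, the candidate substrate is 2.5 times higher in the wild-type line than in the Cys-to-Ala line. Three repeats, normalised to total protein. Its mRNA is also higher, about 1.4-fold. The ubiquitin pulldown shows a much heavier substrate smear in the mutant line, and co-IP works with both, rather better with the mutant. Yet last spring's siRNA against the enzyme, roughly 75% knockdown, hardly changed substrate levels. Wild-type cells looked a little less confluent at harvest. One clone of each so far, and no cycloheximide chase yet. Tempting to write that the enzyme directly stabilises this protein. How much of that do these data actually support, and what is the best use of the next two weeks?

Your data support an association between the proteins and suggest that the two constructs affect substrate ubiquitination and abundance differently. They don't yet show stabilisation, which needs a half-life, or directness, which needs purified components.

The main gaps are these:

- The mutant is your only baseline, and it may be driving the difference. Cys-to-Ala enzymes can bind and shield ubiquitin chains, which would explain both the smear and the stronger co-IP, or act as dominant negatives. If the mutant lowers the substrate, your 2.5-fold overstates what wild type does.
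- With one clone each, three repeats could simply reproduce a clonal difference.
- The mRNA rise could explain part of the effect, leaving about 1.8-fold if protein scales proportionally. Seventy-two hours and unequal confluence also allow indirect growth effects.

The siRNA result fits a mutant-driven difference and weighs modestly against an endogenous role, although the remaining 25% could be sufficient.

I would spend the fortnight this way:

- First, blot both lines with and without induction at 0, 8, 24, 48 and 72 hours, alongside a neutral control treated identically (inducible GFP in the same vector if you have it, otherwise parental cells). Match density, compare enzyme expression and collect RNA. Compare each line's induced/uninduced ratio separately with the control's. This shows whether wild type raises the substrate, mutant lowers it or both, and whether protein moves before mRNA.
- Start independent clones or pools now if you have them frozen. Otherwise, transiently transfect each construct and empty vector into parental cells.
- Give most effort to a cycloheximide chase at the earliest time showing an effect, with uninduced controls. Try 50 µg/mL for 0, 1, 2, 4 and 8 hours, normalise each curve to its own start, and get three repeats in week two.
- Add a four-hour, 10 µM MG132 treatment, which should narrow the gap if rapid proteasomal turnover is responsible. Repeat the pulldown under denaturing conditions if it was native, including the neutral control.

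If half-lives match, pursue transcription or translation. If wild type extends the half-life beyond the controls, in vitro deubiquitination and a knockout with rescue come next.

For group meeting, I'd say: "Substrate levels are higher and ubiquitination is lower with wild-type than with inactive enzyme, in one clone each. We are testing which construct drives the difference and whether it reflects altered turnover."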